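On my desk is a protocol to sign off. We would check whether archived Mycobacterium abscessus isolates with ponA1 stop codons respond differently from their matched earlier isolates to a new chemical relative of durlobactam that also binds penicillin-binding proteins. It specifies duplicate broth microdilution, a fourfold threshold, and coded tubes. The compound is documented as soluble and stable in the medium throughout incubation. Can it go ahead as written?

People will ask whether the compound decays during the test, but the stability data answer that.

What bothers me is that the protocol treats susceptibility as something any growth format will reveal equally well. Sometimes a genetic change has a large effect in one format and almost none in another. Testing only the second produces a consistent negative, and the gene gets crossed off.

Here the sole format is broth, the change is loss of PonA1, and the compound's close relative has exactly this problem. For durlobactam, PonA1 loss gives a more than sixteenfold MIC rise on agar, against twofold or none in broth. Our threshold would miss it every time. Since the cause is unknown, I can't assume that the new compound behaves the same way, but we risk announcing that it escapes this resistance when it doesn't.

I'll return the protocol with an agar arm added. Each pair and a susceptible reference will be spotted on 7H10, 15 µL at an OD600 of 0.05, and read after five days. The new compound needs a wide twofold series and a stability check under those conditions. Durlobactam, from 1 to at least 128 mg/L, will run alongside, and should show whether these isolates have the expected resistance. A repeated fourfold rise on agar will count as reduced susceptibility to either compound, even if its broth MIC stays put.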